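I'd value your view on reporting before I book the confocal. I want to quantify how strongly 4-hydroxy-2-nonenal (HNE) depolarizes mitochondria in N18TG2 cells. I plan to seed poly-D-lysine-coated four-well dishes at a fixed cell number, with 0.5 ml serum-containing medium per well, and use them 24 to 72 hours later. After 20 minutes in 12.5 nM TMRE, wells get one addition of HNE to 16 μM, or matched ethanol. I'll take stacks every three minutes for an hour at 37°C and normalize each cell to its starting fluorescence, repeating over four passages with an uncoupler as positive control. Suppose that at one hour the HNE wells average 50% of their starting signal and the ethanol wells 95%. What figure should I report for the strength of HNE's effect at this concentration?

The arithmetic is 50 divided by 95, or about 47% less TMRE signal than with ethanol. But does 16 μM define the exposure? One addition to 0.5 ml supplies just 8 nmol, and cells consume HNE by conjugation, oxidation and reduction. At a rough hundred thousand cells per well, they could clear a substantial share within the hour, so denser wells get a smaller dose per cell.

That wouldn't vary much if density were constant, but you only fix it at seeding. Between 24 and 72 hours, cell numbers could rise roughly two- to fourfold. I'd expect early, sparse wells to depolarize more than late, crowded ones, and neither the ethanol control nor per-cell normalization corrects that. Your average would partly reflect your booking times.

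So fix the interval after seeding, keep volume and serum constant, and count cells at imaging, ideally testing two or three densities. The 47% would describe only your particular mix of cultures. Report the vehicle-corrected TMRE loss at each measured density, with HNE per cell alongside the 16 μM.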